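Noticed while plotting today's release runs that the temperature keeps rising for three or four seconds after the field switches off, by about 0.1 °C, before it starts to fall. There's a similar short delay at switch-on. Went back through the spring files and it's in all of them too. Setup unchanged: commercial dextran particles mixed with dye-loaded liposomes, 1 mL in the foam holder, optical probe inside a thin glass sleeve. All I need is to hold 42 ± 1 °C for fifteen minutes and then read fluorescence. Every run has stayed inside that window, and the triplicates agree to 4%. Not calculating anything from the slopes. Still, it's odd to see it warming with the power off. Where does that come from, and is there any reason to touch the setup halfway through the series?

That's ordinary thermal lag in the probe, and there's no reason to touch the setup. The particles stop heating as soon as the field goes off, but heat takes a few seconds to cross the glass sleeve and any air gap around the tip. While the sample is warming, the sensor therefore reads slightly low, and at switch-off it keeps climbing until it catches up. The foam slows cooling enough for you to see it happen. The matching delay at switch-on is the same effect, and finding it in the spring files shows that the setup has behaved consistently.

For your experiment, it makes no practical difference:

- The effect is about 0.1 °C, a tenth of your allowed deviation, and the lag error shrinks toward zero when the temperature is steady.
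- Three or four seconds is less than half a percent of a fifteen-minute hold, and every run gets the same delay.
- Lag mainly matters when you calculate heating power from the initial slope, whereas your result is the fluorescence after the hold.

With every run inside the window and triplicates agreeing to 4%, your existing data need no correction. Keep the same sleeve, probe depth and sample volume so that the remaining runs stay comparable, and finish the series as planned.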